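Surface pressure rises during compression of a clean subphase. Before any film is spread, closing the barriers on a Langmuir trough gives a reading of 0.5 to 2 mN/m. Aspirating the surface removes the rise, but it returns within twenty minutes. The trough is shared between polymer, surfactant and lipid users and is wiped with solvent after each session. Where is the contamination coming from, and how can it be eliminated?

The likeliest source is other users' residue leaching from the trough and barriers. Solvent wiping leaves many polymers and ionic surfactants in scratches and joints, and they replenish the surface after each aspiration. The next suspects are the cleaning materials (solvent, wipes and gloves), then the water and its containers, and finally airborne oils.

Work through it in this order.

1. Rule out an artefact. A rise that disappears on aspiration is almost certainly a real film, but let a paper plate soak for 30 minutes and keep the barriers well clear of it.
2. Locate the source. Leave the same water covered in a scrupulously clean glass dish for 30 minutes and monitor it with a flamed platinum plate. Falling tension implicates the water or air. A steady reading points to the trough, although this test is less sensitive than compression, so also try a fill from another purifier.
3. Strip and clean everything wetted. Soak the trough and barriers in warm, dilute, free-rinsing laboratory detergent, brush gently, and rinse at least ten times with ultrapure water. Follow with chloroform on the PTFE, then ethanol, then water. Keep chloroform and acids off Delrin barriers. Soak overnight in water, and replace the paper plate and aspirator tip.
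4. Remove sources of recontamination. Use HPLC grade solvents from glass, surfactant-free wipes held in tweezers, and rinsed powder-free gloves. Draw fresh 18.2 MΩ cm water with organic carbon below about 5 ppb, since resistivity alone misses neutral organics.
5. Repeat the blank with the enclosure shut. Aim for less than about 0.2 mN/m on full compression after 30 minutes. If the lid makes the difference, look for pump exhaust or silicone grease nearby.

If the rise persists, have the PTFE resurfaced or replace the trough top. Separate tops and barriers for lipid and polymer or surfactant work are the best lasting fix, along with a water rinse before each solvent wipe and a logged blank at every handover.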